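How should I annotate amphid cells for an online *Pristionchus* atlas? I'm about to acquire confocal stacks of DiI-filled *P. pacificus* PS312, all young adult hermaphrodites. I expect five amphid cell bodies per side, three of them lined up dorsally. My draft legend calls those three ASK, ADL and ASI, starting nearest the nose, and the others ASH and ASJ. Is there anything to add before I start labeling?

Keep ASH and ASJ, adding their numbers, AM1 and AM8, but change the dorsal labels. Your draft follows the *C. elegans* order, which probably places the names one cell too far forward in this animal.

The strongest clue is an axon. At the electron microscope level, just one amphid neuron per side sends its axon around the commissure route altogether and branches it dorsally and ventrally, as ADL does. That neuron is AM2, the last of your three. It has a single cilium where *C. elegans* ADL has two, but the identification is well supported. Ahead of it lies AM4, likely ASK. The first cell is AM9, whose two cilia rise from a distinctively bulbous base, making ADF the best candidate.

You can anchor your own stacks with a second dye:

1. Rinse two batches of well-fed animals once with M9.
2. Soak one in DiI and one in DiO for two hours at roughly 23°C, using 300 µl of M9 with dye at 1:150 (6.7 µM).
3. Give each batch two 800 µl M9 washes, followed by about half an hour on NGM seeded with OP50.
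4. Take matching stacks. DiO fills only AM2 and AM8, so look for one dorsal cell on each side.
5. If that cell sits where the last DiI cell sits, mark it AM2 and work toward the nose. If it sits elsewhere, try your stain on *C. elegans* and follow the axons before you annotate.

Reporters won't settle the names. *Ppa-odr-7* helps you find AM9 again, alongside AM7, but those cells were named from the same anatomy, so the signal is not independent evidence of homology.

People will copy your legend, so put the stable AM number first in every label. Starting nearest the nose, write "AM9 (likely ADF), AM4 (likely ASK), AM2 (ADL)."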